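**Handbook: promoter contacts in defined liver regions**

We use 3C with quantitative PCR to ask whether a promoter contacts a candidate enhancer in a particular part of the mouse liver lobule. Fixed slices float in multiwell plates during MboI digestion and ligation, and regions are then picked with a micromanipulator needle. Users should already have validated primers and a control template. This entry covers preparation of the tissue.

1. Fix small blocks for 4 h at 17°C in 1% paraformaldehyde and quench with glycine. This makes thin slices strong enough to handle.
2. **Set the vibratome to 8–10 µm.** Thicker slices are easier to pick up, but MboI cuts them poorly, so a weak PCR signal could be mistaken for an absent contact.
3. Lyse in 0.2% Tween-20 buffer on ice for 20 min, then apply 1.2% SDS at 65°C for 1 h. The slices tolerate this, and shortening it reduces digestion.
4. Add 1% Triton X-100 for 15 min at 37°C to sequester the SDS.
5. Digest overnight at 37°C and ligate for 8 h at 25°C, saving DNA from each stage. A smear that returns to a high band confirms both reactions.
6. Repeat that gel across several thicknesses whenever conditions change, because the limit is only narrowly established. Use your restriction enzyme, since micrococcal nuclease passes slices that fail with MboI.
7. Pick two nuclear profiles per cell required, because most nuclei are incomplete.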